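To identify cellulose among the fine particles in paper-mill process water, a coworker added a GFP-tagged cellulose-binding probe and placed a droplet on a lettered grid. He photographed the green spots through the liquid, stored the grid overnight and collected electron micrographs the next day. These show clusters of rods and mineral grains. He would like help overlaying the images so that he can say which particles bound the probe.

Most people would first adjust the overlay, perhaps repeating the run with fiducial beads. That corrects differences between microscopes, but these particles were free to travel separately and cluster as the droplet evaporated. A forced fit could assign a cellulose signal to a mineral grain. Photographing an already dried grid would leave little GFP fluorescence to work with.

He should start again with the particles held in 1% gelatin, which can preserve both their spacing and their signal without hiding them in TEM. He can bring the labeled solids to about 0.002 mg/mL, add 2% gelatin in equal mass, and heat at 45 °C for 15 minutes. After cooling, 5 µL should rest on a filmed finder grid for 2 minutes and be blotted. He should map the fluorescence at once, allow drying, and revisit those locations by TEM with no intervening rinse or stain.

The technique is unproven for mill samples. Before assigning identities, he should confirm that local particle arrangements agree across the images and that gelatin alone produces no similar spots.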